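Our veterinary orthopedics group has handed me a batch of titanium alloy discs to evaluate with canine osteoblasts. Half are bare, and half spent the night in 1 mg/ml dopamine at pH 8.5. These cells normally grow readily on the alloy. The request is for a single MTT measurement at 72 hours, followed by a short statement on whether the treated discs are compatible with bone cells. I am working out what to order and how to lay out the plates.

One endpoint could mislead me. Where cells already grow well, polydopamine alone can help them attach and then slow their division. I therefore expect more formazan on coated discs for roughly 12 hours and less over 24–72 hours. Seeing only the last reading, I might call the coating toxic when it simply carries fewer, normally active cells.

That expectation rests on one laboratory's work, and other groups' findings are mixed. I need a pilot to see whether dog osteoblasts behave this way and by how much.

First, I will keep bare and polydopamine-only discs as the central comparison. Any collagen-grafted discs get their own group, because collagen can lift the signal in a way that serum does not. I will also prepare weaker and briefer coatings, which may show no effect.

Next comes the part that matters most. I will sample separate discs at 6, 24, 48 and 72 hours, dividing each blank-corrected result by the bare-disc result from the same hour. Seeding must stay at or below the equivalent of 4,000 cells per well of a 96-well plate, so that crowding does not hide a difference.

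Parallel discs will give me cell numbers from DNA. If MTT signal per cell holds steady while the total lags, the deficit is in number. Ki67 staining will test for reduced proliferation, and counts during exponential growth will give doubling time as elapsed time × ln 2 / ln(final count / initial count).

For adhesion, I will secure discs upside down, spin at 900 g for 10–15 minutes and calculate the fraction of cells retained.

Finally, I will expose cell-free discs to MTT and formazan, repeat with an ATP assay, and test free particles on cells. Harmless particles would not rule out slowing through surface contact. My statement will report attachment, growth and metabolism separately.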